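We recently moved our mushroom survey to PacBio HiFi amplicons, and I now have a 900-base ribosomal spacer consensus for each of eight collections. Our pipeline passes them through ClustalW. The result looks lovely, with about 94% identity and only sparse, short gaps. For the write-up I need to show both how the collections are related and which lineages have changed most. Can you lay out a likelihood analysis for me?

Your two questions may need different treatments of the gaps. Accurate reads do not ensure accurate columns, because ClustalW tends to replace gaps with mismatches between unrelated bases. A column-by-column indel model assumes that everything in a column is homologous, with at most one insertion, so it invents histories for these errors. That happens even at 94% identity, while the summary statistics barely move.

1. For relationships, start with gaps as missing data. An indel model can be substantially better on a perfect alignment, but after ClustalW you should expect it to trail by a few percent.

2. For relative amounts of change, fit the indel model as well. It can retain an advantage of roughly a tenth in normalized branch score distance, which compares branches after scaling each tree to a mean branch length of one.

3. Tabulate gap lengths before trusting that fit. The model counts each gapped column separately. Mostly three-base gaps, or a tail of long ones, can spoil its branch lengths even with correct columns.

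4. Simulate many eight-taxon families on known trees. Save their true alignments, then delete the gaps and send the sequences through your pipeline's exact ClustalW settings. This realignment is the essential part of the check.

5. Adjust the simulator until the realigned families resemble yours in identity and gap content, since compression can hide gaps.

6. Apply both treatments to both versions. Using the fractions of correct topologies, calculate 100 × (indel − missing) / max(indel, missing), and bootstrap over simulated trees for an interval. Negative values favor gaps as missing. Compare branch scores separately.

7. Decide each question from the realigned results.

These expectations rest on small simulated trees, one aligner, and one single-residue model, so repeat the check if you change aligner or model. A narrow win gives little assurance about your particular mushroom tree.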